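How far does a number travel? Chemists know that copper powder, used to remove sulfur, destroys some pesticides. Apply that expectation to coarse, well-rinsed granules and you predict heavy losses that don't occur in solvent, probably because granules offer less surface.

Microscopists who enlarge trypanosomes in gels predict microtubule spacing from the gel's swelling, and find it wider. Composition probably matters, although their reference spacing may be off. In both cases, we've pictured something new with the old thing's properties.

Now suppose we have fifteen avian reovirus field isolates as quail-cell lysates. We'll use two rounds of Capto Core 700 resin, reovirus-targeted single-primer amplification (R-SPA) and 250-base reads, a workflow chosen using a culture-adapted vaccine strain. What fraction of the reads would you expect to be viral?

Again our experience concerns one class and our question another, so our guess will drift toward the familiar one. The vaccine strain is our powder or gel. It can give over half viral reads, and I suspect that pooling on this would leave our genomes full of holes.

In chicken cells, field isolates typically give just 1–5%, and removing host rRNA usually brings them above 50%. For quail, treat both figures as provisional, but plan on depletion. Before reverse transcription, hybridize probes matching quail 18S, 28S and mitochondrial RNAs, then use RNase H, DNase I and beads. Sequence three isolates with and without that treatment, and let their viral shares size your pool.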